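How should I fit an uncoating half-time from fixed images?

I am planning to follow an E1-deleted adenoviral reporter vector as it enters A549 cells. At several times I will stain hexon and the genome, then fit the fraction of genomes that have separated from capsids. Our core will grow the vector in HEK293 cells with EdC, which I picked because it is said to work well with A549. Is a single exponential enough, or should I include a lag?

Change the order with your core first, or you will probably have no genome spots to fit. The label goes in while the vector is being made, so the relevant cells are HEK293. They support replication but do not put useful amounts of EdC into adenoviral DNA, and HER911 shares the problem. Infecting A549 afterward cannot fix that.

Ask for 5-vinyl-2′-deoxyuridine (VdU), present from 4 hours after infection right up to harvest. Have the core first try up to 50 µM on coverslips, checking yield and confirming VdU-dependent signal in compartments containing viral DNA-binding protein.

After fixation and far-red hexon staining, use fresh acridine orange–6-methyl-tetrazine (AO-6MT) at 50 µM in PBS for 4 hours at 37°C. It intercalates and so reacts quickly where everyday tetrazine dyes fail. Count what fraction of stock capsids stain, using unlabeled particles to set the cutoff.

AO-6MT also stains DNA inside fixed capsids, so keep defining uncoating by separation from hexon. You can then fit both models and see whether omitting the lag leaves systematic residuals.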